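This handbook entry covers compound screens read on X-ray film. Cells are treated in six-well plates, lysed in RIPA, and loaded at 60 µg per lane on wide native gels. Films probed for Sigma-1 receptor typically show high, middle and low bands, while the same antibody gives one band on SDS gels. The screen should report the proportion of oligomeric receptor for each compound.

Exclude the high band as probable background, because counting it inflates oligomers and mutes compound effects.

1. Include knockout lysate and keep only bands it lacks, since specificity on SDS gels may not carry over.
2. Compare 25 with 60 µg. Lighter loading reduces the background, although fading is not proof.
3. Confirm that antagonist treatment of cells (2 µM BD-1047, three hours) moves signal from low (protomers) to middle (oligomers).
4. Report middle/(middle + low) from unsaturated films.
5. Recheck the knockout whenever conditions change, because few have been tested.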